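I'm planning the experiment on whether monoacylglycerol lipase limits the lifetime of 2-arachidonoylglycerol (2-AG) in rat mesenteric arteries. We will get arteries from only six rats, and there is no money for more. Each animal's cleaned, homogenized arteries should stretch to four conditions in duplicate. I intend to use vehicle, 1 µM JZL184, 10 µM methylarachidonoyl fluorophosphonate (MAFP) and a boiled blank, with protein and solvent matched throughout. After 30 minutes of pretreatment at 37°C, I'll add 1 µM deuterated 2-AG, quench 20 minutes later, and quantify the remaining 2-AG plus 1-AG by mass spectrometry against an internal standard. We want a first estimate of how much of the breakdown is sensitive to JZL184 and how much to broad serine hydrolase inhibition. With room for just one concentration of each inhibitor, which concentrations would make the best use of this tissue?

The two inhibitors have different jobs, so their concentrations should be judged differently. JZL184 needs to inactivate most of the monoacylglycerol lipase while sparing other enzymes, whereas MAFP needs to inactivate as many serine hydrolases as it reasonably can.

The main argument for raising JZL184 is that it is less potent against the rat enzyme than against the mouse or human one. However, it acts covalently, so inhibition accumulates during your 30 minutes at 37°C before any substrate is present to compete, and a homogenate presents no tissue barrier. I would expect 1 µM to remove most of the activity. Going to 10 µM might capture a remainder, but would increase the risk of inhibiting fatty acid amide hydrolase and other esterases, making the result harder to interpret. Going down to 100 nM would risk substantial underinhibition.

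MAFP is also irreversible, and 10 µM should be ample for the susceptible hydrolases. Its lack of selectivity is what you want from that condition.

The other obvious ways to be misled are already covered. Migration of the acyl chain could masquerade as breakdown, but you are summing 2-AG and 1-AG. Endogenous 2-AG is distinguished by the deuterium label, the boiled blank estimates nonenzymatic loss, and matched protein and solvent keep binding and vehicle effects comparable. A concentration series would describe potency better, but would cost you duplicates or a control to answer a question you are not yet asking.

Within each rat, the extra substrate preserved by each inhibitor can be expressed relative to the difference between boiled blank and vehicle. That gives the share of loss prevented over 20 minutes, with six independent estimates. Calling those shares JZL184-sensitive and MAFP-sensitive, as you do, is appropriate even if neither drug is perfectly complete or selective.

I would go ahead with 1 µM JZL184 and 10 µM MAFP as planned. I am very confident about the MAFP choice, and reasonably confident that the JZL184 choice is the best single compromise for rat tissue.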